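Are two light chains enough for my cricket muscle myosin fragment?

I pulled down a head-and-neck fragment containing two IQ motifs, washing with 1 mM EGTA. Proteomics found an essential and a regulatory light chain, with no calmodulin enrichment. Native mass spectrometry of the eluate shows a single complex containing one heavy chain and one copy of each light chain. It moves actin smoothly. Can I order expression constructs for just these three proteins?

Yes, order those three. The deciding observation is that your intact complex carries two light chains on two IQ motifs after washing.

A pulldown list becomes misleading when a tight partner stays on one motif while weaker partners wash off its neighbors. Calmodulin can then be absent from an EGTA eluate despite being needed at most sites. If you had motifs unaccounted for, a parallel calcium pulldown and titrations of the candidate chains into gliding assays would be worthwhile. Your mass measurement accounts for both motifs and identifies their occupants, so washing has left no empty site. One essential and one regulatory chain is also the normal arrangement for muscle myosin.

Coexpress the fragment with the two isoforms you identified, purify it normally, and use your existing motility buffer without added calmodulin. As routine quality control, compare the recombinant complex's mass and gliding speed with those of your current material. State which muscle the chains came from when you report the composition, because isoforms can vary among tissues.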